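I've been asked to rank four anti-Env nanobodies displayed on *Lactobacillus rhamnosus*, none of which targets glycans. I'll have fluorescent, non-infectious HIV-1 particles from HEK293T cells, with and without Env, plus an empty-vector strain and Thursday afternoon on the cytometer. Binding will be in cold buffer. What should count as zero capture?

My zero needs the same particles on bacteria without a nanobody. Env-deleted particles won't do, since they label about three empty-vector cells for every one that Env-bearing particles label.

I'll run both stocks on all five strains with 50 mM methyl-α-D-mannopyranoside in the binding buffer. That reduces Env-deleted sticking four- to sixfold without costing capture. It leaves Env-bearing background untouched, though, so subtracting the newly lowered Env-deleted value would overrate every clone.

I'll rank the nanobodies by how far their Env-bearing signal exceeds the empty-vector strain's Env-bearing signal.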